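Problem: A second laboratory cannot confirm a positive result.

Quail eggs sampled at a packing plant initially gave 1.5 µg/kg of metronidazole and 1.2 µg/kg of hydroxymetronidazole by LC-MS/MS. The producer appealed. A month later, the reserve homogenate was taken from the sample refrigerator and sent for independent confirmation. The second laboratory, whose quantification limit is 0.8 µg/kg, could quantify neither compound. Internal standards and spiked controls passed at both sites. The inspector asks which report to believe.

Likely cause: Both reports may be accurate, because the reserve may have changed. In hen eggs, roughly 60% of metronidazole and 75% of hydroxymetronidazole can disappear during a month at 4 °C, although both withstand a month at −20 °C. Weak samples can lose their peaks altogether. Passing controls do not exclude this, since the spikes and internal standards were never stored with the sample.

Remedy: Repeating the same assay will not help. Take these steps, of which the first matters most.

1. Freeze the reserve now to save what remains. In future, homogenise on arrival, assay one portion, and immediately put single-use reserves at −20 °C.

2. Estimate the surviving concentrations. For one refrigerated month, use 0.40 times the original metronidazole and 0.25 times the original metabolite, giving 0.6 and 0.3 µg/kg. Raising the factors to the number of months covers other delays, but only as a guess that assumes first-order loss.

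3. Compare these estimates with the receiving laboratory's limit. Both fall short, so request a preparation that quantifies comfortably below 0.3 µg/kg, such as solid-phase extraction with concentration.

4. Ask for matrix-matched calibration covering the depleted and original levels, perhaps 0.1 to 2 µg/kg, within a validated range.

5. Check stability in quail egg before the next confirmation is due. The hen figures have a narrow basis and may not transfer. Using eggs from dosed birds if possible, measure refrigerated and frozen replicates against fresh standards, and divide each result by the initial value. Test longer frozen storage if appeals can take over a month.

Reporting: Give the storage duration and temperature alongside each measured value, without scaling it up by these factors. Tell the inspector that a negative result on this reserve does not show that the eggs were free of residues when sampled.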